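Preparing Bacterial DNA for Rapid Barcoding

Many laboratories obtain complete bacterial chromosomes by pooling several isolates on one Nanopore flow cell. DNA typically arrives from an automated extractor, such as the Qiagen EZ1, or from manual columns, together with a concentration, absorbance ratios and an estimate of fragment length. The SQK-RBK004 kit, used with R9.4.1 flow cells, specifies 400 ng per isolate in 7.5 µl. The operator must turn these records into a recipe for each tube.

Dividing 400 ng by the concentration overlooks the liquid that accompanies the DNA. EZ1 DNA Tissue eluate reportedly inhibits library preparation at more than 2 µl per reaction, possibly because of sodium azide. Adding extract to reach the target can thus worsen the library. Missing the target is safer, since about a third of that mass can close a chromosome.

1. Establish what the DNA was eluted in. Allow at most 2 µl for EZ1 buffer, or 7.5 µl for water.
2. Divide 400 by the concentration in ng/µl, and pipette that volume or the allowance, whichever is less. Bring the total to 7.5 µl with nuclease-free water. An EZ1 extract at 95 ng/µl takes 2 µl plus 5.5 µl of water.
3. Calculate the mass delivered, here 190 ng. Proceed if it is around 125 ng or higher, although less may work. Routine cleanup is unnecessary, and a low A260/230 alone is no reason for it, because EZ1 buffer lowers the ratio.
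4. If the mass falls far short, or the full input is required, purify with 1× AMPure beads. Mix by flicking, elute in about 20 µl of water, measure again and repeat the calculation.
5. Sequence to at least 50× and inspect every barcode. Closure becomes doubtful below roughly 30× coverage, a mean read length of 2 kb or a read N50 of 3 kb. When good DNA gives few reads, consider buffer carryover before adding more.
6. If Flye leaves a chromosome open, try a second assembler. Closure also depends on the genome's repeats.

These figures rest on narrow evidence, and neither the strength nor the cause of the inhibition is confirmed. They should not be assumed for other buffers, newer chemistries or ligation kits. To check them locally, assign separate barcodes to several eluate volumes and a bead-cleaned control, and compare their yields.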